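Experimenters control what they add, but samples and their surroundings can provide the same thing unasked.

Plant biologists, for example, direct a methylating enzyme to a piece of DNA introduced into a leaf, to see whether the chemical marks alter its activity. Sensitive DNA can appear indifferent, probably because the leaf has marked it already.

Zoologists withhold food from tadpoles to measure growth on yolk alone. Yet the animals can fill their guts in seemingly clean water, possibly with microbes, which may exaggerate the yolk's contribution. The mechanisms differ, but both designs assume that an input is absent because nobody supplied it.

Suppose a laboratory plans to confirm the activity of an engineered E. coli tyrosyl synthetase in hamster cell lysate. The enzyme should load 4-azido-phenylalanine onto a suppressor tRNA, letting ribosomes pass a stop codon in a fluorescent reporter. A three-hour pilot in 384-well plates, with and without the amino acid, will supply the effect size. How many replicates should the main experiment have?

The calculation assumes a single provider in a mixture with many candidates, and any unrecognised provider enlarges the effect assigned to the known one. Like the leaf or the tadpoles' water, the lysate may contribute, here by loading tRNA. If it alone gave half the signal, the enzyme's true gain would be half the pilot's estimate, requiring roughly four times the replicates at equal variance. Repeating the original comparison would never expose this.

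Tobacco BY-2 lysate makes reporter from this amino acid and tRNA without added synthetase, probably through its own enzymes. Hamster lysate may or may not, so the pilot needs wells lacking only the synthetase. Calculate replication from the difference between those and complete wells, and keep that comparison as the final test of activity. If both approach a reporter with no internal stop, lower the amino acid or tRNA and repeat the pilot first.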